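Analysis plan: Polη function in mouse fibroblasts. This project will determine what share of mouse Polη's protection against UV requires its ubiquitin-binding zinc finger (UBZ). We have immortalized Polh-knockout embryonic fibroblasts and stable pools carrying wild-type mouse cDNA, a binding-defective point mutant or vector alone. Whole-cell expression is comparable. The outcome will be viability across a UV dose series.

The primary contrast will use a deletion. In human Polη, UBZ substitutions can reduce chromatin accumulation and impair survival far more than removing the domain, so our existing pools could inflate the answer. Whether mouse Polη behaves likewise must be checked here.

1. We will design the equivalent of human residues 1–511 by alignment, append a nuclear localization signal, and verify folding and polymerase activity. A full-length PIP2 mutant will control for losing the terminal PCNA-binding box.

2. All pools, irradiated and untreated, will undergo mild detergent extraction and micrococcal nuclease digestion. We will immunoblot whole-cell, soluble, chromatin and insoluble fractions.

3. Rescue lost will be (wild type − construct)/(wild type − vector), using doses giving 37% survival. We will report the truncation's value minus the PIP2 mutant's.

4. To detect redundancy, we will disable every PIP box in both backbones. Weaker rescue by the truncated version will support a UBZ contribution.

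Any excess defect in a chromatin-depleted point mutant will be reported separately and will not be assigned to ubiquitin binding. Conclusions will acknowledge that truncation removes other interaction and regulatory sites.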